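A panel of commercial pectins is supposed to tell you how much methylation an enzyme likes in its substrate. Unfortunately, the bottles differ in chain length too, and faster cleavage often accompanies shorter chains, though causation is unproven. One badly fragmented product could give you a preference that isn't there. You have read a number as evidence of one trait when it also tracks another.

Now let us turn to birds.

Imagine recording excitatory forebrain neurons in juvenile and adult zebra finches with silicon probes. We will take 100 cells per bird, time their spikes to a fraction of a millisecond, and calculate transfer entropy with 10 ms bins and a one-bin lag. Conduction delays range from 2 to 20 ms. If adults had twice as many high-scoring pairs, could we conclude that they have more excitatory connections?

Again we are comparing groups on a number with two sources, so whichever group has more of the incidental one gets a head start. For cleavage rate, read transfer entropy. For methylation, read excitation, and for fragmentation, read a tendency for one cell to fall quiet after another fires. That tendency is informative, so it scores well. In model networks, many top pairs can be anticorrelated like this, and most of them are unconnected. Our adults might have more such pairs without a single extra synapse.

To find out, split each age group's high scores by correlation sign. But take care, because unlike chain length, sign depends on when you look, and with these delays a real synapse could appear negative. Scan lags in roughly 1 ms bins and take the sign at each pair's cross-correlation peak. This combination is untested, so check it in simulations with similar delays. Then report each group's negative fraction and compare only the positive pairs, as candidate connections.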